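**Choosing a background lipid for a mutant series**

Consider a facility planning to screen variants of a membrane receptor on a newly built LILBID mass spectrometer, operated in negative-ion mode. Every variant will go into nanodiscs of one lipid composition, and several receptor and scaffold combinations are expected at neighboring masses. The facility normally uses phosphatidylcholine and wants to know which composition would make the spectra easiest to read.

Select headgroup and chains as a pair. Avoiding anionic lipids for fear of adducts discards the most useful option. On the scaffolds of empty discs, peak widths indicate that dimyristoyl phosphatidylglycerol (DMPG) persists at about half the level of its phosphatidylcholine counterpart. With dioleoyl chains, the two headgroups are level.

Prepare the unmodified receptor in DMPG, check that its peaks sharpen at constant laser energy, and verify its activity and oligomeric state, which can depend on lipid. If both are preserved, run the series in DMPG.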